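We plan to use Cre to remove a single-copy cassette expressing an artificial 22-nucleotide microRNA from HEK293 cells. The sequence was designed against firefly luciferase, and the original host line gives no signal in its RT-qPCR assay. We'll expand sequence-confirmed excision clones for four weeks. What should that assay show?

Removing one locus eliminates a small RNA only if nothing else makes it. That is a live question for miR-1275 and miR-4466, which match both chromosome 6 and transcribed ribosomal repeats poorly represented in older assemblies. With mixed results among labs, those knockouts call for a search of a complete assembly and a check of the mature RNA.

For your RNA to persist that way, the host would need its own supply. Your original line carries the same repeats and gives no signal, so the cassette is the source. Four weeks of division will also dilute away RNA made before excision. Expect background readings, and run your usual assay with unexcised cells as the positive control.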